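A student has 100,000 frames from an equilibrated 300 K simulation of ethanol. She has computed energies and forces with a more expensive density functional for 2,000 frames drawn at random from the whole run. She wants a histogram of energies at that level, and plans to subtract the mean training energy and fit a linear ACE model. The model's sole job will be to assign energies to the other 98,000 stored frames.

These data arise when a thermostatted trajectory draws geometries R from a distribution P(R), and an electronic structure calculation labels a random subset. Labeled and unlabeled frames therefore share one distribution.

Write the model as E(R) = C + Σ c_k B_k(R). Composition is fixed, so the one-body terms add up to a constant C. The interaction functions B_k vanish for separated atoms, making C the predicted energy of the atomized molecule.

Setting C to the training mean thus makes atomization appear free. This matters when a model must predict unsampled torsions, stretches or hotter motion, where a barrier can turn into a drop. Such work calls for fixing C to the sum of isolated-atom energies.

Here, however, every query is a stored frame from P(R), and the model generates no geometries. The relevant error is an average over P(R), which is exactly what a random holdout estimates. The student can center as planned.

1. Divide the labeled frames randomly into 1,600 for training, 200 for validation and 200 for testing.
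2. Calculate the training mean Ē and form y_i = E_i − Ē. Forces are unchanged because a constant has no gradient.
3. Stack the weighted y_i and forces into t. Stack the corresponding basis values and negative gradients, with the same weights, into Ψ.
4. Minimize ‖Ψc − t‖² + λ‖Γc‖². The diagonal matrix Γ penalizes roughness through entries Σ(n^p + l^p) over radial and angular indices. Setting the gradient to zero gives (ΨᵀΨ + λΓᵀΓ)c = Ψᵀt.
5. Pick λ and p by validation error, then confirm that the test error is small relative to the histogram's bin width.
6. Evaluate Ē + Σ c_k B_k(R) for the remaining frames and plot the histogram.

This is interpolation, for which centering is reasonable and may even be slightly more accurate.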